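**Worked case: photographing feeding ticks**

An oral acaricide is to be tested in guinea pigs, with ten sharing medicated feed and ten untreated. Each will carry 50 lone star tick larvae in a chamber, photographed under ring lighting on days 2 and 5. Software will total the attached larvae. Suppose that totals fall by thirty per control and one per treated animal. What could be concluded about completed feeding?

The design converts snapshots of one place into a number passing through it. Wherever additions and removals overlap, much can happen with little change in level. At repaired DNA breaks in yeast, for example, the tag identifying fresh histone proteins may fail to build up although histones are being laid down, probably because it is rapidly removed.

In the chamber, larvae that become detectable between photographs offset those that finish, and dead larvae may still register as attached. The apparent efficacy of 97% could therefore be too high. With microscopy on mice, subtraction can overstate incomplete control by ten points or more. That evidence is thin and supplies no correction factor for a camera.

The photographs would establish only that little net detachment occurred. Efficacy requires recovering the fed larvae. House each guinea pig above its own moat, search twice daily until feeding ends, and compare recoveries with the software's differences to test for missed meals. Calculate 100 × (C − T)/C from mean replete larvae per control (C) and treated (T) host, and repeat after molting. Present yields animal by animal, since a single low drug intake can account for every survivor.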